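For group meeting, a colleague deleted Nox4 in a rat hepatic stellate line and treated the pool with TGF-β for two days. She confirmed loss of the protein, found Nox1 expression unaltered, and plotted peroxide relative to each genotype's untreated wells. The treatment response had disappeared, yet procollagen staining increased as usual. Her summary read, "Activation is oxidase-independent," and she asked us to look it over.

Replot the peroxide as H₂O₂ per mg protein per hour, with both genotypes, treated and untreated, on one axis. Your scaling would erase an elevated knockout baseline. NOX1 can maintain such a baseline without being upregulated, alongside increased p22phox, the subunit it shares with NOX4. Blot for that and NOX1's other partners, then knock down Nox1 transiently in the pool and see whether peroxide and procollagen induction decline together. Not every lab finds this, so test your line. Meanwhile, claim only that deleting Nox4 was insufficient to block activation.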